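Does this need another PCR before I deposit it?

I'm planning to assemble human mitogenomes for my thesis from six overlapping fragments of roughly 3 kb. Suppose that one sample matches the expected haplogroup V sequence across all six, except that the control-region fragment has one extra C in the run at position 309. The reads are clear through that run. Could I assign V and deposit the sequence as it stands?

Yes, you can assign V with no further PCR.

A disagreeing fragment needs investigation when it carries markers of another lineage, or lacks markers that its own lineage should have. In that situation it can be the only fragment from the right person, so repeating it is insufficient. You would also retest an informative part of the remaining fragments from stock, and resequence the genome if that part changed.

Your only difference, however, is the length of the C run at 309. That run gains and loses bases so readily that its length cannot indicate a second lineage. When conflicts are scored to find mixed assemblies, unstable control-region repeat lengths count for 0, so your total is 0. Whether the extra C is present in the donor or arose through slippage during PCR, it has no bearing on the haplogroup, and all six fragments agree on V.

Record the insertion using your usual convention for length variants, leave it out of the haplogroup decision, and deposit the sequence.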